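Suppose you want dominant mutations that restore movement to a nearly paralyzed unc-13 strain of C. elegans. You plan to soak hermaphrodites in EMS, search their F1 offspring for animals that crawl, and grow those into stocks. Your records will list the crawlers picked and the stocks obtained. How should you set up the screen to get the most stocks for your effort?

**At what age should the parents be treated?**

Treat them as L1 to L3 larvae. Bleach gravid adults, let the eggs hatch overnight in M9, feed the larvae to the chosen stage, and apply 0.05 M EMS for 4 hours.

**Why not use young adults, which would give offspring sooner?**

In selections for dominant unc-17 suppressors, most fertile F1 candidates from treated adults never pass the trait on, whereas those from treated L1 to L3 larvae nearly always do. The failures are probably mosaics whose bodies carry a mutation that their germlines lack. This has not been established for unc-13 suppressors, but synchronizing worms costs so little that you should avoid adults here too.

**When does a crawler count as a mutant line?**

It counts once its offspring crawl. Give each candidate its own plate and examine the F2. About three-quarters will move if the parent was heterozygous, and all will if it was homozygous. Discard candidates with no moving progeny, and keep one confirmed line per original plate of parents, since platemates may be siblings.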